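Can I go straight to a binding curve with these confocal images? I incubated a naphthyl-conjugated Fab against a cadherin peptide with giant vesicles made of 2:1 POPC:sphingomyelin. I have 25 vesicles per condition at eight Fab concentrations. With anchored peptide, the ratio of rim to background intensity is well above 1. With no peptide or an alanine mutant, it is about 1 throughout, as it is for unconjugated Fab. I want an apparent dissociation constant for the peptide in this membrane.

Yes, fit the curve as usual. The time to hesitate is when an aromatic conjugate binds the lipids themselves. That is favoured by cholesterol or phosphatidylethanolamine, whose small headgroups probably leave hydrophobic patches accessible, and it calls for a few mol% of PEG-lipid to mimic the cell's sugar coat. Your mixture contains neither lipid, and sphingomyelin reduces such sticking. Most decisively, your peptide-free vesicles sit at background across the whole concentration range. There is no reason to remake them.

For each vesicle, subtract the nearby solution intensity from the equatorial rim intensity, using images taken with identical settings. Use this difference for fitting, because the ratio's denominator rises as you add fluorescent Fab. Average at each concentration and fit B = Bmax × C / (Kd + C), where B is the corrected signal and C is free Fab. Added Fab approximates C provided that the vesicles capture only a small fraction. Check that the curve approaches a plateau, repeat with independent vesicle batches, and report an apparent Kd for this composition.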